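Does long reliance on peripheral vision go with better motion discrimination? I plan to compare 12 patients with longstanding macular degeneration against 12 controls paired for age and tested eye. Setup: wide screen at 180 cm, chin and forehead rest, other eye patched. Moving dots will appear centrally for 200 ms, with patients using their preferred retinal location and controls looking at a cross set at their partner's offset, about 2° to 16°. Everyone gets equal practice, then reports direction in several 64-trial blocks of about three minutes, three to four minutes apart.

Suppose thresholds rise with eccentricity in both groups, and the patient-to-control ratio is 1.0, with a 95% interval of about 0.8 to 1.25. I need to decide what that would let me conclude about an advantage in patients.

The obvious reading is that patients discriminate motion about as well as controls viewing at the same eccentricity. Lower thresholds are better, so the interval runs from a patient advantage of about 20% to a disadvantage of about 25%.

A real advantage could be hidden if controls looked away from the cross and viewed the dots with their fovea. However, a saccade takes roughly 200 ms to launch, so the dots would be gone by the time the eye arrived. Controls could look at the centre in advance, but doing that routinely would flatten their thresholds across offsets, and theirs rise with eccentricity, as the patients' do. Practice is equal, and the short blocks and rests give fatigue little chance to separate the groups.

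The obvious reading holds. I could conclude that long reliance on peripheral vision goes with no detectable advantage on this task at about 2° to 16°. A small benefit remains possible, but a reduction in average threshold of more than about 20% is unlikely.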